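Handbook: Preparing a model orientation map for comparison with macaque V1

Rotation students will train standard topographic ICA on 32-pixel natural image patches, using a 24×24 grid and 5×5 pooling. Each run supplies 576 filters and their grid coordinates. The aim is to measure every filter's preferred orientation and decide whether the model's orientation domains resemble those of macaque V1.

1. Fit a Gabor function to each filter, dropping fits with normalized mean absolute error above 12.5%. Poor fits give unreliable positions and angles.
2. Plot units at their fitted receptive-field centers, unsmoothed and colored cyclically by orientation modulo 180°. This step matters most, because this model's grid domains vanish in visual space.
3. Alongside, color the grid by orientation and by center position. Look for distant regions covering the same location, since missing global retinotopy is the likely cause. Local scatter and sparse sampling might also suffice.
4. Compare orientation similarity among visual-space neighbors with repeated shuffles of orientations among fixed centers. This supplies a chance baseline.
5. Repeat on synthetic domains with matching unit density and V1-like size and scatter, to learn whether domains are detectable. Withhold judgment unless they clearly beat their shuffles.
6. Don't reject the model for scrambling alone, since it isn't established that V1 keeps its domains in this plot. If the model clusters comparably to the synthetic map, compare spacing and pinwheels with V1. If it clusters much less, don't present its grid as cortex.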